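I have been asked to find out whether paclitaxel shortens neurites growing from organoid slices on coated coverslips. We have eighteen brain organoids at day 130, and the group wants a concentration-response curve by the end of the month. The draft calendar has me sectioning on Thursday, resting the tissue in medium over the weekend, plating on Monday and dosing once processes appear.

I should move sectioning to Monday and plate after just 1–3 hours in the incubator. A weekend afloat can leave slices unable to adhere, and without anchored tissue I have no neurites to dose and no curve. The support for this timing is qualitative, so I would compare rested and fresh slices from one batch before allowing a wait.

Until Monday the organoids stay intact, even if their centres deteriorate somewhat. That dead material usually falls away, and I can plate the surviving rings and expect growth from their rims.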